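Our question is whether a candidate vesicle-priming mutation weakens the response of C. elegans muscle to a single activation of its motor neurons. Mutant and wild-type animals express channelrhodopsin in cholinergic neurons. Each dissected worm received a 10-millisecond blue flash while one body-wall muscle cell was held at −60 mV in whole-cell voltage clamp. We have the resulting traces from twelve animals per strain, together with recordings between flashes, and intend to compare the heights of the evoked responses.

The right measure follows from the steps between the flash and the recorded signal.

Light makes the neurons release some number of vesicles, m. Each opens receptors that contribute an average conductance, g. If the events overlap closely in time, the peak current is approximately I = m × g × (V − E), where V is the membrane potential and E is the reversal potential.

In an unclamped muscle, this current causes depolarisation, which opens voltage-gated channels and raises calcium. A more excitable muscle can turn a small current into a full calcium response. That is the probable reason why loading and priming mutants can show normal peaks in pooled calcium imaging. With such data, one stimulates for about two minutes and scores the decline of each trace after dividing it by its peak.

These cells, however, were held at −60 mV. The clamp fixes V and prevents the depolarisation through which excitability would amplify the response. With V − E constant, peak current is approximately proportional to m × g. The planned comparison of heights is therefore appropriate:

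1. Apply the same limits on leak and series resistance to both strains, since the argument requires good voltage control.
2. Subtract the holding current measured just before each flash.
3. Measure the peak inward current of the first evoked response, giving one value per animal.
4. Report the difference between strain means with a confidence interval, and calculate mutant mean divided by wild-type mean to express the remaining response.
5. Measure spontaneous miniature currents between flashes as an estimate of the response to one vesicle.

A smaller evoked current shows weaker transmission. If miniature amplitudes are unchanged, it points to fewer vesicles being released, although it does not prove a priming defect. If they are also smaller, vesicle filling or receptors may contribute. No prolonged stimulus or peak normalisation is needed to answer this question.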